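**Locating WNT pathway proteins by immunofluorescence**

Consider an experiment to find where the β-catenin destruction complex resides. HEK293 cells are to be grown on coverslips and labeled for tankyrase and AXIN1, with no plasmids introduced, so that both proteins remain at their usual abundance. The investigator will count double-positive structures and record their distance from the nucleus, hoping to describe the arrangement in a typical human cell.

Normal abundance does not guarantee normal location. In HEK293 cells, the resident adenoviral protein E1B-55k gathers AXIN1, APC, DVL2 and tankyrase into large perinuclear bodies, usually one per cell. Laboratories differ, some seeing mainly diffuse staining, so examine the stock in hand.

Fix in 4% paraformaldehyde and permeabilize in 0.1% Triton X-100, for 15 minutes each. Incubate with anti-E1B-55k (2A6) and anti-tankyrase (H-350), both 1:50, then secondaries at 1:500, each for one hour at room temperature in PBS with 4% BSA. Score bodies and overlap in about 100 cells.

Because overlap does not demonstrate dependence, repeat the count 72 hours after transfecting 40 nM E1B-55k or control siRNA, changing the medium at 24 hours and verifying depletion by immunoblot. Do not reject structures merely for lying beside the nucleus, since E1B-55k may be enlarging a native centrosomal assembly.

Expect knockdown to remove about three quarters of the spherical bodies. Describe that population as E1B-55k-dependent, and base the account of a typical human cell on features that recur in an unrelated line lacking E1B-55k.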